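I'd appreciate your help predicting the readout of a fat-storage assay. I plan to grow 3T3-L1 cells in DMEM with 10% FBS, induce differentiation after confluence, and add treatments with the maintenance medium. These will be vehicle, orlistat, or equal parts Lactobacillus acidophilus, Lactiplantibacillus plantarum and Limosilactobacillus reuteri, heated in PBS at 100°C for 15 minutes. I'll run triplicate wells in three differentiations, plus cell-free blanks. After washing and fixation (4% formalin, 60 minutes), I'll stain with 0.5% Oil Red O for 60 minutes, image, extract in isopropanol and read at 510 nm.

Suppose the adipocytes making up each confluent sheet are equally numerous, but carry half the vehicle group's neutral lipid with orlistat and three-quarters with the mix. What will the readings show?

Extracted Oil Red O tracks the neutral lipid in a well approximately, so absorbance at 510 nm should be highest with vehicle, intermediate with the bacterial mix and lowest with orlistat. After blank subtraction, expect roughly 100%, 75% and 50%, respectively.

A weaker signal could also arise if either treatment killed or detached cells, since the extract reports on the whole well. That would require fewer adipocytes in the treated wells, however, and you have specified equally numerous adipocytes in confluent sheets. Cell loss therefore contributes nothing here, and your images would reveal any patches lost during washing.

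The straightforward prediction holds, and the differences reflect less lipid per cell. The images should show intact sheets with smaller or fewer red droplets, most noticeably with orlistat. Cell-free blanks remove dye bound to plastic, while slight background staining of the cells may leave the treated values a little above 75% and 50%. Average the triplicates, normalise to vehicle within each differentiation, and treat the three differentiations as your replicates.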